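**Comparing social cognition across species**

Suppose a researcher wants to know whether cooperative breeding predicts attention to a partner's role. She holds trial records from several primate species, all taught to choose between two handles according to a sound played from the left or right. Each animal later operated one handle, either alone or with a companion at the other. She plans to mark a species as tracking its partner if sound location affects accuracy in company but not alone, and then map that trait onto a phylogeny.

The tree is only as reliable as each species' solo control. Animals taught always to choose a handle may simply pull the remaining one on every trial. With balanced trials, they score 50% whether sound and response sides are compatible or incompatible. Their zero effect is guaranteed, and the tree may end up mapping differences in training.

Before coding any species, calculate each animal's response rate on go trials (H) and no-go trials (F) in every condition. When these trials are equally common, accuracy = (H + 1 − F)/2. Accept the control only where H clearly exceeds F.

Where both approach one, train withholding using central sounds, reward correct pulls and correct waits, and lengthen the wait to the full response window. Then repeat all conditions. An effect that now occurs alone requires no companion. If retesting is impossible, code the trait as unknown, since neither presence nor absence has been shown. Even an effect restricted to company needs a matched nonsocial control.

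The retraining evidence is limited and varies between laboratories, so examine each dataset separately and check whether the evolutionary conclusion survives excluding failed controls.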